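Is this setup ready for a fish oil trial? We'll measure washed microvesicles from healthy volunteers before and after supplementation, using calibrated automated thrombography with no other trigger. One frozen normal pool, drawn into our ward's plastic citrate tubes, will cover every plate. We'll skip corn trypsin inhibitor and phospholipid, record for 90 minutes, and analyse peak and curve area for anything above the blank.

Best answer: Most people would ask about variation between plasma batches, but your single pool takes care of that.

My concern is that you're treating a detectable response as a measurable one, with a very mild stimulus in a mixture equipped to damp it. In that arrangement, a reaction can creep above background yet start at an unpredictable time and still be going when you stop watching.

Your volunteers' vesicles are up against the pool's tissue factor pathway inhibitor (TFPI). Most of their curves may not come back down in 90 minutes. You'd get no area for those, and inflated peaks because the alpha-2-macroglobulin correction can't be applied. If fish oil lowers activity, the later samples suffer most, and you could wrongly report that it does little.

So it isn't ready. Skipping both additives is correct, but weak samples also need TFPI blocked. Treat thawed plasma with inhibitory anti-human TFPI antibodies for 15 minutes at 37°C, including what goes into calibrator wells. Try 100 µg/mL first, then titrate against weak samples and blanks.

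With that inhibition gone and the contact pathway open, activation from the collection tube could show up as signal. Plastic alone is no guarantee, so use a low-contact-activation type such as Sarstedt Monovette 0.106 M, or test yours before substituting. Start the trial plates when treated blanks hold flat for the full run and volunteer curves return to baseline.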